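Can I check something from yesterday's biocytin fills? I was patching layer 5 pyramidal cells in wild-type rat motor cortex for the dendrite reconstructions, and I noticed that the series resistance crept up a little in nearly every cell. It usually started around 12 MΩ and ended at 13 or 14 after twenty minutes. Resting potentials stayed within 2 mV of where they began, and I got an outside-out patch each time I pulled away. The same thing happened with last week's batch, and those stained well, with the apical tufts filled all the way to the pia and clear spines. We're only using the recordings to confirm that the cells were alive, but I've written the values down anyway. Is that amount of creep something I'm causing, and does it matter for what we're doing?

That creep is normal, it doesn't suggest you're doing anything wrong, and it won't affect your reconstructions. A rise of 1 to 2 MΩ over twenty minutes usually comes from a little membrane or cytoplasm narrowing the tip, or from slight pipette drift. Yours is about 8 to 17%, within the 20% limit commonly used even for quantitative synaptic recordings.

Biocytin loads perfectly well through 14 MΩ. Your stable resting potentials show that the cells stayed healthy, and the outside-out patches indicate that the somata resealed as you withdrew. Best of all, last week's cells had the same creep and filled to the pia with clear spines.

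I'd process yesterday's slices as usual and keep the same technique. Carry on noting the starting and final values, since they give you a range for the methods section. If a future cell climbs past roughly 30 MΩ early in the fill, check for pipette drift and try a brief, gentle suction pulse. At your current values, leave it alone, because trying to win back a megaohm risks a good cell.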